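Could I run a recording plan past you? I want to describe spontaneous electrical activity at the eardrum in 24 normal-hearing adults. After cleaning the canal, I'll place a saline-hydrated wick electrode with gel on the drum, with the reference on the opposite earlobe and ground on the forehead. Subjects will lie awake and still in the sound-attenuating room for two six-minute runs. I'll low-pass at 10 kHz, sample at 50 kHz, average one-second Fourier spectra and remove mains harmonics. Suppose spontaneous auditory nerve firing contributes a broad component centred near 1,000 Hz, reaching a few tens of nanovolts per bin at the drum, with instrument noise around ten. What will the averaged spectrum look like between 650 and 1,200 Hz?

Think of what the nerve fibres experience during your session. Their spontaneous firing is driven by continuous transmitter release from inner hair cells, so it needs no sound and doesn't run down during twelve quiet minutes. Cleaning and electrode placement may briefly stimulate the ear, but ordinary adaptation recovers within seconds to minutes. The wick and gel load the drum slightly, and cool saline may cause brief vestibular stimulation, but neither should appreciably change cochlear firing once your subject has settled.

The other concern is muscle activity in an awake person. Most of its power lies below a few hundred hertz, and its tail gives a sloping background. Clenching could bury your signal, but relaxed stillness usually shouldn't. Provided you average power or magnitude rather than complex spectra, the randomly timed firing will survive averaging, and about 360 windows per run will smooth power fluctuations to roughly 5 percent.

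You should see a broad, low hump peaking near 1,000 Hz at a few tens of nanovolts per bin, above a background that falls gently with frequency. It should recur in both runs and vary in height between people, with mains removal leaving only narrow gaps.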